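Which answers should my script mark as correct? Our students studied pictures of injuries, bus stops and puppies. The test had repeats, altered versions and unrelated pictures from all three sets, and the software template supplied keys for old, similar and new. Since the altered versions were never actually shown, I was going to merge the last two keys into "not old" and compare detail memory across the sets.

Keep those keys apart, because they hold the distinction you need. "Similar" suggests that a student retrieved the original and saw a change. "New" may mean that the original never occurred to them. Merging the two rewards forgettable pictures, and bus stops could move from last place to first.

For each student and set, have the script calculate P(similar | altered) − P(similar | unrelated). The subtraction allows for a general readiness to press "similar" for that kind of picture. Compare the sets with a repeated-measures test.

Output recognition separately as P(old | repeat) − P(old | unrelated). You can also report P(new | altered) − P(new | repeat), but do not label it accuracy.

Then print the whole response table. Altered pictures that collect extra "old" answers were probably confused with their originals, while extra "new" answers point to retrieval failure. If repeats are often called "similar," check your template's instructions, since students may have used that key for doubt. Finally, get independent arousal ratings before attributing any difference to valence.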